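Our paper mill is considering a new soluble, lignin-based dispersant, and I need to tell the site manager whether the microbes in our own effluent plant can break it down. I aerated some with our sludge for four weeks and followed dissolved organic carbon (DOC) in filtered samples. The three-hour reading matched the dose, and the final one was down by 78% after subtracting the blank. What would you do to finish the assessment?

Measure oxygen uptake and DOC together in sealed bottles before saying it breaks down. Your early reading cannot exclude products sticking to sludge later, which also lowers DOC.

Run 28 days with 100–500 mg/L mill sludge solids, at 2.5–4 mg per mg test carbon, providing pressure sensors, CO₂ traps and enough headspace oxygen. Since lignin's formula is uncertain, divide blank-corrected uptake by the dose's measured chemical oxygen demand. A result below 60% and far short of DOC removal suggests removal without mineralization. The procedure is not standardized, so include a biodegradable reference.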